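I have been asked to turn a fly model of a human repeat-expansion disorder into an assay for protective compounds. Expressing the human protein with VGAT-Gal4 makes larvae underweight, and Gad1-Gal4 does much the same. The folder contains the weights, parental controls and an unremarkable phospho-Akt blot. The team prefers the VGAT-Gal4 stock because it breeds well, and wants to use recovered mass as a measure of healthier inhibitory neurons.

Before ordering compounds, I need to know whose health the balance would be measuring. The usual versions of these drivers reach different larval cells, and only some contain GABA. Our preferred stock also reaches the insulin-producing cells (IPCs), which Gad1-Gal4 misses. Since IPCs regulate growth, I could spend months finding compounds that protect them. The blot does not reassure me, because they seem to influence size by insulin-independent routes too.

I will stain reporter crosses for Ilp2 and GABA around the onset of slow growth, then express the protein with Ilp2-Gal4. The key cross adds Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 model, switching expression off in IPCs. I will weigh each sex against matched controls, with and without that addition.

Complete recovery would implicate IPCs, and none would point elsewhere. Partial recovery would suggest several sites, provided staining shows that IPCs really lack the protein.

I am extrapolating from knockdown of one gene, so IPCs may be innocent. Either way, calling this an inhibitory-neuron assay needs an intersection verified by GABA staining.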